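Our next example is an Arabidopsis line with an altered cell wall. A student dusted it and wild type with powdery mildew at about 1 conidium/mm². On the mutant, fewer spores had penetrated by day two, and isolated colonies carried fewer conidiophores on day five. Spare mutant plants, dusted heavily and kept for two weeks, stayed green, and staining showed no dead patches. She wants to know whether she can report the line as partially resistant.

She can, provided the difference holds in an independent inoculation.

Think about when this assay would let her down. Some mutants turn yellow or necrotic several days after infection, and do so sooner when more spores land. Mildew needs living tissue, so a sparse inoculation scored on day five can finish before the fungus has suffered. For those plants, you would apply about 100 conidia/mm² and count conidiophores per mm² on day seven.

Now remember her spare plants. They had plenty of spores and two weeks to respond, and their tissue stayed alive. There is no late necrosis to wait for. Her difference begins at penetration, and well-separated spores are exactly what you want for seeing that.

So she carries on at 1 conidium/mm², inoculating both genotypes together. She scores the fraction of germinated spores that penetrate, measures hyphal length through day four, and counts conidiophores per colony on day five. Then she averages within each plant and compares the genotypes with plants as replicates.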